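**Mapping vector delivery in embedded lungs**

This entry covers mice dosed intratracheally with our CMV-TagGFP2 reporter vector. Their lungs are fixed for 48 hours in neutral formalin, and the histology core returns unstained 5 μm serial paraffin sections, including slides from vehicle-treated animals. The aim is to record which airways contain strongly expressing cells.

1. Image before staining. Abundant TagGFP2 can stay fluorescent after embedding, whereas immunostaining takes two days and heat retrieval may erase that fluorescence.
2. Melt the wax at 60°C, clear twice in xylene, and rehydrate to allow aqueous mounting.
3. Mount in DAPI antifade and image through FITC filters, exposing vehicle controls identically to reveal background.
4. Immunostain an adjacent section if signal is weak or missing, because darkness cannot exclude expression.
5. Validate against antibody staining on a known positive, because survival varies between labs, even with strong expression.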